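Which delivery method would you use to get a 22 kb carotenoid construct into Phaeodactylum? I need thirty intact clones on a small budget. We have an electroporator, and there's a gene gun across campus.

I'd use conjugation from E. coli. It is cheap, handles 22 kb well and usually delivers the construct intact. The gene gun fragments DNA, and electroporation is less dependable at this size.

Put the pathway on an episome with oriT, CEN6-ARSH4-HIS3 and Sh ble, sequence it, and move it into DH10B carrying pTA-Mob. Use different promoters and terminators for each gene to limit recombination.

Grow the diatoms for four days on ½×L1 agar, including 5% LB if the culture carries few bacteria, as this improves both growth and colony yield. Mix 200 µL of diatoms at 5 × 10⁸ cells/mL with 200 µL of donor, harvested at OD600 0.8 to 1.0 and concentrated 100-fold. Spread on ½×L1 agar with 5% LB, mate for 90 minutes at 30°C in the dark, and recover for two days at 18°C in the light. Select on 20 µg/mL phleomycin for about two weeks.

Set up four to six matings plus empty-vector and no-donor controls, and pick 60 to 100 colonies, since some episomes rearrange. Include small ones, as fast growers may have lost the pathway. Screen every cassette by PCR, then rescue episomes into E. coli for digestion or sequencing. Keep the clones on selection.

Electroporation of linear DNA is the better choice if you need integrated lines that are stable without antibiotic, though you'll screen many more. I'd save the gun for chloroplast transformation.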